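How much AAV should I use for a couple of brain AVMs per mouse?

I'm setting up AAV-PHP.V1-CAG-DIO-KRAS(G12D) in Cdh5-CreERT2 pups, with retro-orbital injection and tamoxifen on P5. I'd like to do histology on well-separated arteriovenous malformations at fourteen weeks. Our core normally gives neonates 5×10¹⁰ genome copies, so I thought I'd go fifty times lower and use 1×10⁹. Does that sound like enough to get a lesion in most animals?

Best answer: It is about thirty times too much. Expect roughly sixty lesions per brain and reduced survival. Your core's dose is meant to transduce cells everywhere, but you need only a couple of initiating events, so it is the wrong starting point.

Work from mean lesions ≈ genome copies/(1.6×10⁷). That means about 3×10⁷ per pup, or 10 µL at 3×10⁹ per mL, for around two lesions. Evidence for this ratio is limited, so try 1×10⁷, 3×10⁷ and 1×10⁸ with your lot, then count across whole brains and check survival to fourteen weeks.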